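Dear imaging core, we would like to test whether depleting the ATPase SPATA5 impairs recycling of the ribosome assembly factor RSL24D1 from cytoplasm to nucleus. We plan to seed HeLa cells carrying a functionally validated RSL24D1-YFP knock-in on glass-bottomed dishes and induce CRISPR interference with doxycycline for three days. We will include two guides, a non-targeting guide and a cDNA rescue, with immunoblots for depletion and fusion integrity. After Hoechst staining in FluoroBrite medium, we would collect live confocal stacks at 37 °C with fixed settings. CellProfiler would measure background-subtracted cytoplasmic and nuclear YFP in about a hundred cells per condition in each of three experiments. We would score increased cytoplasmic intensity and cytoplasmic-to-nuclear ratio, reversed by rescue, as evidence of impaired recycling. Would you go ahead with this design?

RSL24D1 normally loads onto immature large ribosomal subunits in the nucleolus, leaves the nucleus with them, and returns after release in the cytoplasm. If SPATA5 is needed for that release, I would expect the tagged protein to accumulate on cytoplasmic particles. I therefore want to know what else could put YFP there.

Cleavage could release fluorescent YFP that spreads through the cell, but your fusion integrity blots address that. The tag could disturb trafficking, but this is a functionally validated knock-in, which also avoids overexpression. A soluble pool could be lost during fixation or permeabilisation, but live imaging retains both free and particle-bound protein. Confocal stacks also reduce the chance that nucleoli outside a single focal plane distort the nuclear measurement.

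I next consider whether the ratio could rise merely because nuclear signal falls. Three days of depletion might reduce ribosome production or alter nucleoli, and unincorporated RSL24D1 might be degraded. However, you also require background-subtracted cytoplasmic intensity to increase at fixed settings, which nuclear loss alone would not produce. A block before export should retain the protein in the nucleus, giving the opposite pattern. Newly made protein that fails to enter the nucleus could contribute, since a snapshot cannot show where each molecule has been. That limits claims about the exact molecular step, but failed release is the more economical explanation for an ATPase associated with cytoplasmic subunit maturation, and you are only claiming evidence of impaired recycling.

Finally, doxycycline, Hoechst and illumination are shared with the non-targeting control, while two guides and cDNA rescue make an off-target explanation unlikely. The depletion blot will show whether three days was long enough to remove most of the protein.

I would go ahead as planned. I am fairly confident that the risk of a misleading positive is low, and that a rise in both cytoplasmic intensity and the ratio, reversed by rescue, would support impaired RSL24D1 recycling after SPATA5 depletion.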